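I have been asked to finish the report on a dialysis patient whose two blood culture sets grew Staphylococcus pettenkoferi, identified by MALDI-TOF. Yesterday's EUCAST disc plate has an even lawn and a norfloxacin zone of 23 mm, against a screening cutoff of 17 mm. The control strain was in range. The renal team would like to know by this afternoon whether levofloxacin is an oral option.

Before I enter "susceptible, increased exposure" (I), what does this species normally give? Its zones run at about 36 mm, so mine is 13 mm short. Starting that high, a levofloxacin-resistant isolate can shrink to 22–25 mm and still clear the genus-wide cutoff. My control shows that the test ran properly, but it cannot show that the cutoff suits this species.

So I need a levofloxacin MIC. I would want one below roughly 30 mm, a cautious but unvalidated trigger, and would consider one at any zone for a bloodstream infection.

I will set up broth microdilution today and tell the team that the result is pending. Under EUCAST version 15, above 1 mg/L is resistant, and above 0.001 up to 1 mg/L is I. If the MIC contradicts the disc, I will confirm it with a gradient strip, and confirmed resistance goes on the report.

I should not call it resistant yet, because the evidence is thin and a reduced zone proves nothing alone. Later I can check the trigger by plotting zones against MICs for our stored S. pettenkoferi, one per patient.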